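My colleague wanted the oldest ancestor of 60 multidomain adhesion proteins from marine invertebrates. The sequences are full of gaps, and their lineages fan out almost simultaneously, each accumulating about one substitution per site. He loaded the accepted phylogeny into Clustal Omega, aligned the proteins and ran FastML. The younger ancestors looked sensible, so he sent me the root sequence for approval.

Sensible younger ancestors cannot vouch for this root. In such families, a correct guide tree can help Clustal Omega or PAGAN elsewhere yet harm the deepest nodes. Realign with MAFFT E-INS-i (`--genafpair --maxiterate 1000`), which usually does better there, and separately with PRANK, which does profit from your phylogeny. Reconstruct both on the accepted tree and mark disagreements as uncertain. Distrust excess ancestral length, since separating homologous residues seems costlier than overmerging them. This advice is simulation-based, so check close calls with sequences simulated on your tree.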